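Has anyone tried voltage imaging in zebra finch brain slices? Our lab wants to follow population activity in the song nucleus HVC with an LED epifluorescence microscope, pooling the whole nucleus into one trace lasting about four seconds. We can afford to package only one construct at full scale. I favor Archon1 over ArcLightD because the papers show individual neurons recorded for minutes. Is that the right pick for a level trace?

**Best answer:** Those long recordings used powerful red lasers on single cells, and they do not predict a whole-nucleus trace under an LED. With weak excitation and tissue background in the average, Archon1 could be the dimmer option and sag by several percent, perhaps twice as much as ArcLightD. The evidence is sparse and may not carry over to finches. Pilot small batches of both, record four seconds without stimulating, and calculate 100 × (F_start − F_end) / F_start from the raw traces. Let that decide which is steadier, and judge response size separately.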